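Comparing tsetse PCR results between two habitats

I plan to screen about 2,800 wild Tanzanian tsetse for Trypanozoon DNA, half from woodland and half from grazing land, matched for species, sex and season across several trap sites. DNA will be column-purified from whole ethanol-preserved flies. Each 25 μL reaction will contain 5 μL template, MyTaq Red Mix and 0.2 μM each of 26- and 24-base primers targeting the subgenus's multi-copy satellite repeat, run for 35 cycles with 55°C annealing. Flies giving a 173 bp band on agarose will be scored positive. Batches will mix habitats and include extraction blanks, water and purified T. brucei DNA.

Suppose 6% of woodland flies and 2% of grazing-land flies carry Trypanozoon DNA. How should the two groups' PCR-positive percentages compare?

A scored band requires two long primers to bind facing each other at the right spacing. Fly, bloodmeal or microbial DNA could misprime occasionally at 55°C, but is unlikely to give a clean 173 bp product, whereas the true target has thousands of copies per parasite and amplifies readily. With matched flies and mixed batches, any rare false bands should add similarly to both groups, leaving the gap intact.

Woodland should therefore come out at about 6% positive (roughly 84 of 1,400 flies) and grazing land at about 2% (roughly 28). That is a threefold difference, or four percentage points, well beyond the sampling error of roughly 0.7 points before allowing for clustering by site.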